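Enzyme cycling is meant to measure oxidised glutathione in a drop of blood. A protective reagent is first extracted with solvent, but after dichloromethane the samples read low against untreated standards, probably because dissolved solvent inhibits the enzyme.

Dye assays for seawater surfactants also disappoint when extracts are pooled. Negatively charged surfactants mask positively charged ones, probably by pairing with them, which clean standards never reveal. In each, the real sample holds something that the reference lacks.

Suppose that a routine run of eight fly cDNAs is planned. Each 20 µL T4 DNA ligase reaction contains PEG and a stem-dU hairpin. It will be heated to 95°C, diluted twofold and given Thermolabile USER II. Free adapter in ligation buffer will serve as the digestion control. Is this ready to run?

This control also has a simpler history than the samples, so it can escape whatever hinders them. Free adapter corresponds to the clean standard, and the finished ligation to the extract. The control will cleave almost completely while about 90% of ligated product stays closed, for reasons unknown, and the libraries will lose complexity. Cleanup gives about 85% cleavage for roughly 10% loss, so revise the plan.

1. Retain the stem dU, which cuts better than a loop dU.
2. Make each ligation up to 50 µL, purify on an RNA Clean & Concentrator column, and elute in 16 µL water.
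3. Add 2 µL each of 10× CutSmart and USER II, and hold at 37°C for 15 minutes.
4. Repurify before PCR.
5. Check cleavage on a ligated mimic taken through every step, including heating.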